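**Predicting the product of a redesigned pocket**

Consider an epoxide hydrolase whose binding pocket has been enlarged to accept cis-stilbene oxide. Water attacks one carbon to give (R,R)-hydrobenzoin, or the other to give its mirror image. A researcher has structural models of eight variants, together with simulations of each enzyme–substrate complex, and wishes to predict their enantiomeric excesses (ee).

Phenyl groups on the reacting carbons make counts of attack-ready frames unreliable, regardless of sampling, apparently because the deciding clashes and conjugation emerge only at the transition state. Instead, optimize both competing transition states in a 300–350 atom active-site cluster using B3LYP-D3(BJ)/6-31G(d,p). Refine with 6-311+G(2d,2p) single points, adding zero-point and SMD corrections (dielectric constant 4). Then ee ≈ tanh(ΔΔE/2RT), where ΔΔE is the unwanted transition state's energy minus the wanted one's. Validation remains limited, so first reproduce known variants of opposite preference, and trust the sign above the size.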